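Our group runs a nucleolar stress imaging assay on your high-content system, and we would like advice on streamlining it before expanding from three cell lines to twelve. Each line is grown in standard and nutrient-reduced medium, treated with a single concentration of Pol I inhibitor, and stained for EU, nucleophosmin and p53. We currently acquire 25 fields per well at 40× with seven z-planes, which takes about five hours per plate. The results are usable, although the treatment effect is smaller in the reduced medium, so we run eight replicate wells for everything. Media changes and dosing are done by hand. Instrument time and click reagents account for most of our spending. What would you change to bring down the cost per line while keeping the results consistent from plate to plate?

I would cut imaging first, then check the dose in reduced medium before cutting replicate wells. Try 20× with nine fields and either one autofocus plane or three z-planes. That covers more area than you do now with 9 to 27 images per channel instead of 175, and could bring a plate to about an hour or less. Nuclear p53 and nucleolar EU usually measure well at 20×. If fine nucleophosmin morphology matters, keep 40× for a few wells.

Test this cheaply by reanalysing existing plates with fewer fields, planes and wells, then image one plate at both magnifications. Aim for roughly 500 to 1,000 cells per well, and choose the leanest settings that preserve the effect and its precision in reduced medium, your hardest condition.

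The smaller effect may well be biological, because nutrient restriction already lowers Pol I transcription. Compare vehicle EU with a fully inhibited control in each medium to see how much range remains. If glutamine is low, you may also be underdosing, since a normally effective concentration can fail to lower pre-rRNA or raise p53. With CX-5461, going from 1 to about 10 µM can restore both, though this may not hold for other lines or drugs. Try 1, 3 and 10 times your dose in both media and take the lowest that lowers EU and raises p53. Check γH2AX too, as high doses can induce p53 through DNA damage.

With the dose settled, three or four wells will probably do for standard medium, with four to six for reduced if its effect stays smaller, repeated on three separate days.

For consistency, tackle the hand steps. Use a multichannel or dispenser, add drug from a 10× intermediate, and stagger EU addition and fixation in the same order so pulse lengths match. Keep each line's conditions on one plate, vary their positions, and fill the outer wells with PBS. Every plate should carry a reference line with vehicle, full inhibition and no-EU wells. Hold exposures constant and normalise to vehicle within each line and medium, while also reporting the baseline values.

Halving the wells halves the click reagent, and 30 to 40 µL usually covers a well in a 96-well plate. Buying fluorescent azide, copper sulfate and ascorbate separately saves considerably over kits. Make the ascorbate fresh and compare once against your current reagents. Moving to 384 wells is worthwhile mainly if you can automate dispensing.

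Before committing each new line, run a small seeding density and dose pilot in both media, since one concentration may not suit all twelve.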